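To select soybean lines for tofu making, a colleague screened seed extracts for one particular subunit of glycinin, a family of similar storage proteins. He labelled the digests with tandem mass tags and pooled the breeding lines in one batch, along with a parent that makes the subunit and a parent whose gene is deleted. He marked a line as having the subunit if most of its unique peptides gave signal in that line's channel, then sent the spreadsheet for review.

This rule could pass every line, including those that lack the gene. When positives and negatives share a batch, a negative channel can show roughly nine in ten of the peptides detected for a protein it does not contain. The effect is attributed to co-isolation and reporter ion interference. Neither a peptide tally nor nearly complete coverage establishes presence here.

The deletion parent supplies the comparison he needs. He should retain only peptides exclusive to the subunit and compare each line's reporter intensities with that parent's, peptide by peptide. Lines that stay near this background probably lack the subunit. Lines consistently well above it, like the producing parent, probably contain it. Anything between should remain unresolved.

He should judge the gap from these parents, since positives may be nearly ten times stronger, yet only two or three times stronger in some batches or for weak peptides. Every future batch needs its own known negative. A glycinin subunit expected in all lines will help reveal uneven loading. Before selecting plants, he should confirm the calls by genomic sequencing or with a subunit-specific antibody.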